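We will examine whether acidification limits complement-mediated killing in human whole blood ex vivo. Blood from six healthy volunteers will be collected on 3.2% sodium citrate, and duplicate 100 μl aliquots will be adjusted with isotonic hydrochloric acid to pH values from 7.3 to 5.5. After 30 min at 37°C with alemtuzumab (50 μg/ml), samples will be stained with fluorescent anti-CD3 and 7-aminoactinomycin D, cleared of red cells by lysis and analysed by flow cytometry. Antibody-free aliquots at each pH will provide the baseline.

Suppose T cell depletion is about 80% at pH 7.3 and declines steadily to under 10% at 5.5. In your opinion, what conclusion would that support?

The result would support the conclusion that acidification progressively inhibits alemtuzumab-induced T cell killing in whole blood, consistent with impaired complement lysis. Rapid killing by this antibody is predominantly complement-mediated, with cellular mechanisms contributing little in 30 minutes.

The anticoagulant deserves a moment's thought, because citrate binds the calcium needed by C1 and the magnesium needed to assemble the convertases. However, 80% depletion at pH 7.3 shows that enough of both remains available. To create the decline, citrate would have to bind them more tightly as pH falls, and it does the opposite: protonation weakens chelation and frees more of each ion. Every aliquot also starts with the same citrate concentration. Chelation therefore cannot account for the loss of killing.

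The antibody-free aliquots account for acid injury and changes in staining at each pH, and each volunteer provides a complete paired curve. I would express viable CD3-positive cells relative to the matching baseline and report the pH giving half-maximal depletion across the six donors. The design is suitable as proposed.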